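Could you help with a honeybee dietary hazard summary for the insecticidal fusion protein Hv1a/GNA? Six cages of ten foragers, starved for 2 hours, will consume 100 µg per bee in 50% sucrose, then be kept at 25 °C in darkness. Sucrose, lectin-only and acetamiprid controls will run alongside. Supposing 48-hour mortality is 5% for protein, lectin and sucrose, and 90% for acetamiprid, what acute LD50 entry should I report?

Report the 48-hour acute oral LD50 as greater than 100 µg Hv1a/GNA per bee. This is a limit-test result, so the entry is a lower bound, with no fitted LD50 or slope.

Mortality at that dose would be 3 of 60 bees, matching the sucrose and lectin controls, so control-corrected mortality is zero. Sampling error cannot bring that close to half the bees: the upper 95% confidence limit on 3 of 60 is roughly 14%, and allowing for grouping by cage still leaves a wide margin. Sucrose mortality of 5% is within the usual 10% validity limit, and 90% mortality with acetamiprid shows that the feeding method delivers a toxicant and that the bees respond. The two-hour starvation and holding at 25 °C in darkness are standard conditions.

Bees in a cage share food, so individual doses will vary somewhat. That is normal for this test, and the dose is expressed as the mean consumed per bee. With mortality no higher than in the controls, there is also no rising trend that would call for extending the observation period.

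A suitable entry would read: "Hv1a/GNA, adult honeybee foragers, acute oral LD50 (48 h) >100 µg/bee (limit test in 50% sucrose; six cages of ten bees). Mortality was 5%, compared with 5% for sucrose, 5% for lectin alone and 90% for acetamiprid. No treatment-related mortality occurred at the tested dose."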